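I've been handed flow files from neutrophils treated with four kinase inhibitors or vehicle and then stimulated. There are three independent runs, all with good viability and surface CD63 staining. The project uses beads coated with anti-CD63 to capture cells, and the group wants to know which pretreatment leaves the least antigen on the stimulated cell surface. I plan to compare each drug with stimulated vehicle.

Would CD63 mislead me here? It could if I were ranking granule release, since staining can persist after cargo secretion stops, to a degree that varies by pathway. I would then need released myeloperoxidase and a resting baseline for each drug. But the beads bind surface CD63, so that is the very quantity we care about, and any drop in resting levels rightly counts toward the answer. I'll divide each drug's median CD63 intensity by that of stimulated vehicle within each run, average the ratios and report the lowest, with its uncertainty.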